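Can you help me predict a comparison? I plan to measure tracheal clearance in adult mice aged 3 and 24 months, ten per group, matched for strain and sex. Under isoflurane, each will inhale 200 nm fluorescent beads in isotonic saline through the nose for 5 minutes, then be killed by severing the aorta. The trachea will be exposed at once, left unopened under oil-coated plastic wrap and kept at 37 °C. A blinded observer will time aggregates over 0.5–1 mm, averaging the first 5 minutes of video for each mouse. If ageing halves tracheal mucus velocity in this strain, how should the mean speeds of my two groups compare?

I'm starting with what bead tracking relies on: the beads must ride with the mucus, be visible through the wall and leave transport reasonably undisturbed. The thin mouse trachea suits this well. Older cartilage may be more calcified and dim the image, but I only need to time bright aggregates over a known distance, and I can still see between the rings. Dimming would have to hide a distinctly faster or slower population to shift the ratio much, which seems unlikely.

Next I wonder about death, since breathing and circulation stop. Cilia beat without nervous input, and this thin epithelium can draw oxygen from the air in the lumen. Kept warm, closed and protected from drying, it should keep transporting for much longer than five minutes. To distort a twofold difference, one age group would have to deteriorate much faster within that short window, and I see no reason to expect that.

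I also consider the saline, because extra liquid can speed transport and might partly rescue poorly hydrated mucus in old mice. However, the exposure is brief, isotonic and the same for both groups, and much of the aerosol will be caught in the nose. It could shift absolute speeds somewhat, but is unlikely to remove the age difference.

I expect the 24-month group's mean speed to be about half that of the 3-month group. If the young mice averaged 2 mm/min, for illustration, the old mice should average roughly 1 mm/min.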